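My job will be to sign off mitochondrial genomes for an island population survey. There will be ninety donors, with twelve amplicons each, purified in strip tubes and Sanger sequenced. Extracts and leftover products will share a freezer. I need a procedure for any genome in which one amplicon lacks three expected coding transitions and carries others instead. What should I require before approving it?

I'll be treating twelve independently handled objects as one thing. When such a collection contradicts itself, counting heads is unsafe, because a single handling error can move many objects at once. Checking only the exception leaves the rest taken on trust.

Here the contradiction would be serious, since human mtDNA doesn't recombine and several changes confined to one amplicon suggest a second donor. I'd usually be right to blame that amplicon. But if the other eleven were the strays, I'd watch its variants reproduce and approve a new island branch that doesn't exist, under the wrong haplogroup.

The odd amplicon could be all I have of the true donor, so I'll require fresh evidence from both sides. The leftover products won't do, as they would carry any swap forward. From the original extract, I want the whole odd amplicon with its overlaps, and at least one majority amplicon read at sites separating the lineages. If DNA is ample, I'll check all eleven.

If only the odd one changes and now matches, I replace it entirely. If it reproduces and the majority changes, I order the whole genome again. If both lineages persist, I withhold approval and investigate contamination or nuclear copies.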